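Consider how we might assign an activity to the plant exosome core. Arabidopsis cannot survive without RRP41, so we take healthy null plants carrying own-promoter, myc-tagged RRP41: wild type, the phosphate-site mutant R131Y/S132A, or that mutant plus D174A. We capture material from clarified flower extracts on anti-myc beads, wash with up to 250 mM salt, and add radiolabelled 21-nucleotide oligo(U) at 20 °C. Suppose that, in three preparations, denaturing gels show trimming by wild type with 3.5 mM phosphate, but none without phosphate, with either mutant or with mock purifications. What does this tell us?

If we were misled here, the likeliest place would be the capture, because a mock purification cannot show that the mutant beads carry intact exosome. Should the substitutions unfold RRP41 or block assembly, trimming would vanish for lack of complex. But these proteins are the only RRP41 in healthy plants that would otherwise die, so they must assemble well enough to work. To explain a blank gel, both mutant complexes would have to be very scarce or fall apart almost completely in a moderate salt wash, in all three preparations. That is unlikely, and a stained gel or mass spectrometry of the captured material would confirm comparable recovery.

The other possibility is a passenger enzyme. Chloroplast or mitochondrial polynucleotide phosphorylase would also need phosphate, but it would have to accompany wild-type RRP41 while missing the mock and both mutants, whose changes lie inside the core. The exosome's partners RRP44 and RRP6-like proteins are hydrolytic and should work without phosphate. Neither explanation fits your pattern.

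I would therefore conclude that the Arabidopsis exosome core has a phosphate-dependent RNA-trimming activity that requires the RRP41 active site, almost certainly 3′ to 5′ phosphorolysis by RRP41 itself. This sets it apart from the inactive yeast and human cores. The healthy mutants also suggest that this activity is dispensable under your growth conditions, with RRP41's essential role being structural. Detecting UDP release by thin-layer chromatography would establish the chemistry directly, while the natural substrates remain a separate question.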